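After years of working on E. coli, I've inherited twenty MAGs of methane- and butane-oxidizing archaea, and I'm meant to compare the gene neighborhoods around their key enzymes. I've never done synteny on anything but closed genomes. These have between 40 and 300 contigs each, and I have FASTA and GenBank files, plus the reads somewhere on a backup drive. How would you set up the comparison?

I'd compare windows of about ten genes either side of each key enzyme using clinker, treating anything beyond a contig end as unknown. Local gene order works well in MAGs, but contig order and orientation are arbitrary.

First run CheckM2 and GTDB-Tk, then reannotate all twenty with Prokka in archaeal mode so the gene calls are comparable. Find mcrABG and the related alkyl-coenzyme M reductase (acr) genes with HMMER, using permissive cutoffs because the butane enzymes are divergent. Butane oxidizers can carry several copies, so build an McrA/AcrA tree with references to decide which loci to compare.

In ANME-1, a lone mcrA of about 1.4 kb may be a truncated second copy, which the tree won't reliably distinguish. Look for flanking XerC/XerD-type integrases, and run BLASTX from mcrG to its contig end, where the operon copy may survive as an unannotated fragment. If you find both, draw two probable loci. With too little sequence to search, leave the arrangement unresolved.

Export each window as a GenBank file, oriented on the alpha subunit, and record its distance from both contig ends. Start with clinker's default 30% identity, order the loci by your tree and mark truncated ones. Unlike in many E. coli pathways, partner genes are often scattered, so search the whole MAG for hdr and beta-oxidation genes. For finding such clusters across genomes, cblaster is handy.

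You can start without the reads, but copy them off that drive now. If a conclusion rests on one rearrangement, map them back and look for even coverage and pairs spanning the junction. If mcr is missing, reassemble and check unbinned contigs before calling it lost.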